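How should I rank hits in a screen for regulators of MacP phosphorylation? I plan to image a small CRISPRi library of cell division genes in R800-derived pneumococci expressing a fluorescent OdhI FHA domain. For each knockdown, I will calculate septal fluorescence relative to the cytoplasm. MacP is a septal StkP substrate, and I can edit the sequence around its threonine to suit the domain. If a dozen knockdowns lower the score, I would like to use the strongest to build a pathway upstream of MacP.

Most people would first improve the MacP motif and then rank knockdowns by loss of fluorescence. That would attach your pathway to the wrong protein. In these cells, the sensor depends on DivIVA phosphorylation. Swapping the two motifs leaves DivIVA recruiting it more weakly, while MacP recruits nothing detectable despite being phosphorylated. Residues outside the motif also contribute to recruitment. A knockdown that affects only MacP phosphorylation could therefore score as normal, and one that affects DivIVA could top your list.

Base the ranking on a genetic assignment of the signal.

1. In your screening background, make separate mutants of DivIVA, MacP and any other candidate, changing each protein's phosphoacceptor threonines to alanine.

2. Confirm by anti-phosphothreonine blot that the other substrates remain phosphorylated in each mutant.

3. Image the sensor in these strains alongside wild type, using your screening score. Expect the DivIVA mutation to erase most or all septal enrichment and the others to change little. This comparison matters most, because it tells you which phosphosite every score in the screen depends on.

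4. Rank the imaging hits as effects on DivIVA-dependent recruitment. Recruitment reflects the amount and accessibility of the target too, so blot for DivIVA abundance and phosphorylation before calling a hit a regulator of phosphorylation.

5. Measure MacP separately. Blot for its phosphothreonine signal, identify the band using the MacP alanine mutant, and normalize to total MacP.

Simply choosing another FHA domain is no assurance, since several others also need DivIVA phosphorylation to localize in pneumococcus. The first retargeting experiment to try, as yet untested, would transfer the DivIVA helix predicted to contact the sensor together with the motif, in cells lacking the DivIVA phosphosite. It would probably fail if abundance or accessibility drives the preference.

For your small library, skip the motif edit, blot all the knockdowns regardless of their imaging scores, and build the pathway from those that change the ratio of phosphorylated to total MacP.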